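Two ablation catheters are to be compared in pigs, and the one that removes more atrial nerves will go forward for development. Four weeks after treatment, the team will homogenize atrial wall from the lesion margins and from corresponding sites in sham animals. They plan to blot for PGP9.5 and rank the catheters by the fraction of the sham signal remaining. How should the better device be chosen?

A homogenate sums its sources. Let f be the neuronal share of the sham band, n the fraction of nerve protein remaining, and m the fold change in everything else. Then:

Treated ÷ sham = fn + (1 − f)m.

This ratio reliably approximates n only when f approaches one. In mouse myocardium, f is at most about a quarter, since myocytes make most PGP9.5 (UCHL1), and they make more after infarction. Pig atria need not match, but suppose f = 0.25. A catheter giving n = 0.4 and m = 1.2 would return 1.0 and appear useless.

One band cannot separate these terms, so keep tissue for sections. Co-stain all three groups for PGP9.5 and troponin T at equal exposure, alongside an isotype control. Myocyte signal establishes that f is below one, although its absence does not establish the reverse.

Next, attempt a direct estimate of surviving nerves using tyrosine hydroxylase and vesicular acetylcholine transporter. At matched sites, calculate D = fiber area outside myocytes ÷ myocardial area. Record the blot as total UCHL1, and advance the catheter with the lower D relative to sham.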